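A neuroanatomist who sees brilliant neurons in a section stained for the reporter GFP naturally assumes that the stain has worked everywhere. But astrocytes that also make GFP can remain faint, probably because fixation masks the antibody's sites and these thin cells drop below detection. Heating the section brings them out.

A biochemist makes a similar assumption when sorting proteins by whether a fatty anchor pulls them into detergent. Aggregated proteins partly stay behind, anchor and all, probably with the fat buried, until they are denatured. In each case, the state of the sample decides how much of the target gets counted. Keep that in mind for this plan.

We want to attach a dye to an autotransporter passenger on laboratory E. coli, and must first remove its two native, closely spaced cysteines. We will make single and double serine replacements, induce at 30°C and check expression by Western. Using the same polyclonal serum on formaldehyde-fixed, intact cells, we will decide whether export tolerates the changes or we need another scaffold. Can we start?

Notice that we change the target while trusting the detector to see it equally well. If the change puts binding sites out of reach, it will look like a loss of material. Our mutants could be the faint astrocytes, with bright wild type reassuring us just as the neurons did. And as with the anchor, denaturation would expose what was hidden, so the Western would look fine. We might abandon a perfectly good scaffold.

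A single cysteine replacement really can erase polyclonal staining of an exported, functional passenger, apparently by reshaping it. Heat or guanidine could breach our cells, so we need a different remedy. Put a triple FLAG tag in the wild-type and mutant passengers at a site away from the substitutions, such as near the C terminus if the cysteines lie elsewhere. Confirm unchanged expression, then co-stain intact cells for tag and passenger, with untagged and export-defective controls. Keep any variant whose tag stains, even if the serum shows nothing.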